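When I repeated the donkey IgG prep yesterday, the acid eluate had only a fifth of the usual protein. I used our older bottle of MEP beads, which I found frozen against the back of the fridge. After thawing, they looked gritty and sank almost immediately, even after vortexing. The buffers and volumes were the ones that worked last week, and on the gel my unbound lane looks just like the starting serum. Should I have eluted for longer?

No, longer elution wouldn't have helped, because your unbound lane suggests the IgG barely bound. Freezing very likely damaged and irreversibly clumped the beads, which explains the grit and rapid settling.

- Repeat with beads that have never frozen, keeping your usual buffers and times. If you kept the unbound fraction cold, reload it, since it should contain most of your IgG.
- To confirm, compare equal small amounts of old and good beads on the same serum. If both fail, check the binding pH and remake the buffers.
- If you have no other MEP beads, protein G works well for donkey IgG.

I'd discard the frozen bottle and keep its replacement at 2 to 8 °C, away from the back wall. Check whatever was stored beside it, too.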